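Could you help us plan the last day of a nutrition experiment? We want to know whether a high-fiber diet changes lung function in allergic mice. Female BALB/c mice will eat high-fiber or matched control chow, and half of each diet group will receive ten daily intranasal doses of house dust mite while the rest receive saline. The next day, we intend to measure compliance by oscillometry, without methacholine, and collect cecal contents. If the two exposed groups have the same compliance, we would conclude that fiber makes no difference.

To see whether fiber lessens a deficit, you need a measurement that shows the deficit. In your model, oscillometric compliance is nearly normal to begin with, so matching diet groups would tell you little about protection. Partial pressure–volume loops from air-filled lungs show only a slight loss and can miss it after ten days. Full-range loops, begun from degassed lungs, show a loss of about a third.

1. Specify full-range compliance as the primary outcome in advance.
2. Keep all four groups and measure one day after the final dose.
3. Anesthetize each mouse and record oscillometry as planned, since it describes mechanics at ordinary breathing volumes. Take any partial loops now.
4. Confirm deep anesthesia and degas the lungs by oxygen absorption. This is terminal, so every other mechanics recording must already be complete.
5. Ramp to 40 cmH₂O, then deflate to −10 cmH₂O. Extract compliance the same way for every mouse.
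6. Within each diet, express the deficit as 100 × (saline mean − mite mean)/saline mean. Test the diet-by-exposure interaction and give its confidence interval.
7. Report each maneuver by name. A favorable result would read "fiber reduced the full-range compliance deficit," with no inference that tissue softened or breathing became easier.

Is this sure to work? You can rely on the full-range loop being much more sensitive to the mite deficit in this strain and sex on this schedule. Its advantage for detecting the effect of an intervention such as your diet is not established, so that use is worth trying with a check. Run both maneuvers in a few saline and exposed mice on each chow, and compare the percentage deficits they give.

Add the terminal loop to your protocol now, and schedule those few mice ahead of the main cohort.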